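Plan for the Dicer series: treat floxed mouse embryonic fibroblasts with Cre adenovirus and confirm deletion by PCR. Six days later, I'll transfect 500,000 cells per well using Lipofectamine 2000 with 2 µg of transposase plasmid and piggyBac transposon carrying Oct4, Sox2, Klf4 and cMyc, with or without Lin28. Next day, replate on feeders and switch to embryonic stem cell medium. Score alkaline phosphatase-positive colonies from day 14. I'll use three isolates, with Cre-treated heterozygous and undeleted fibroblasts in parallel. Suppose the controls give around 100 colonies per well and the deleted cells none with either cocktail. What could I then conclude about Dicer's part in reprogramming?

I first wonder whether the deleted cells would receive the transposon. Six days after Cre, they will have lost much of their microRNA and will probably divide more slowly, which can reduce nuclear entry of lipofected DNA. The Cre-treated heterozygotes cover adenovirus exposure and Cre toxicity, though not that consequence of losing Dicer. But how poor would delivery have to be? A twofold to fivefold drop would still leave roughly 20–50 colonies per well. Getting none across three isolates and both cocktails would require something like a hundredfold drop or worse. That is implausible for viable, adherent fibroblasts, so I doubt delivery explains the result. A fluorescent reporter in a parallel well would document it cheaply.

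I also wonder what kind of failure this would be. Dicer loss can promote senescence and cell death, and reprogramming needs repeated division. That could contribute substantially, but it would be a route by which Dicer is required, so it limits the mechanistic claim without overturning the finding. Since Dicer-deficient stem cells grow slowly, I would record live cell numbers at replating and keep the plates to around four weeks to distinguish delay from absence. Cells escaping deletion would add colonies, so they cannot account for a zero.

I would conclude that Dicer is required for these fibroblasts to form alkaline phosphatase-positive reprogrammed colonies with Oct4, Sox2, Klf4 and cMyc under these conditions, and that Lin28 does not bypass the requirement. One functional allele is sufficient, given the heterozygous controls. Loss of mature microRNAs is the likeliest explanation, but the experiment does not show whether they are needed for resetting cell identity itself or for the survival and proliferation that allow it. Restoring colonies by re-expressing Dicer would be the most useful confirmation.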